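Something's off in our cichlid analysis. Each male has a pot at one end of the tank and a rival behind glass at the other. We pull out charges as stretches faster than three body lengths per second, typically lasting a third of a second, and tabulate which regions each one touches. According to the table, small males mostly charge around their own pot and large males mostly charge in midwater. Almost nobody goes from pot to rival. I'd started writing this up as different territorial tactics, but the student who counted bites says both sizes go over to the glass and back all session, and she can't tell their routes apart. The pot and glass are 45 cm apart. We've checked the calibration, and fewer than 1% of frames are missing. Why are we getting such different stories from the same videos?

My best bet is that your student is right, and the table describes only the fastest fragment of each trip. Three body lengths per second for a third of a second is about one body length. Even a 10 cm fish going at twice your threshold covers just 20 cm in that time, so a typical charge cannot touch two regions 45 cm apart.

The size difference could come from the threshold too. A 5 cm male qualifies at 15 cm/s, whereas a 10 cm male needs 30 cm/s. If they swim at similar speeds, little darts around the pot will count for small males, while large males qualify only at peak speed in midwater. Alternatively, they may really accelerate at different places along the same route.

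You can sort this out with the existing tracks:

1. Plot position along the tank against time for three small and three large males, coloring the detected charges. Full crossings with short colored fragments would confirm the problem.
2. Define trips by position, from last leaving the pot zone to first entering the glass zone. Start with zones extending about 5 to 10 cm from each, wide enough that your largest male's tracked point is inside when he bites. Put the exit boundary a centimeter or two farther out so jitter doesn't create visits, and count aborted approaches separately.
3. Attach each burst to the trip or zone visit containing it, which gives it a meaningful origin and destination.
4. Plot speed in cm/s against position for outbound trips, and rerun burst detection with a few common absolute thresholds. If the size difference disappears, the scaling produced it.

If the full tracks never reach the glass zone, overlay the zones on the video and check whether the tracker jumps to the rival or a reflection.

Hold the tactics paragraph until the trips match a few videos scored by your student. Then compare trip rate, peak speed and time at the glass, with male as the replicate.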